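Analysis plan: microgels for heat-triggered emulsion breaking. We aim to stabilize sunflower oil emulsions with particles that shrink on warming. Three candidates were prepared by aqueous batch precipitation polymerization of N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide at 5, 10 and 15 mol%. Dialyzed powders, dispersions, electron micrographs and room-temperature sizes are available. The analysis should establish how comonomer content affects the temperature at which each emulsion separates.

The explanatory variable will be measured composition, because feed can mislead badly. A fast-reacting comonomer with hydrophobic groups near the backbone can exclude VCL. Our highest loading may therefore be almost pure, unresponsive comonomer polymer, however uniform it looks.

We will record proton NMR of a dry mass m, in grams, in deuterated chloroform with weighed benzyl benzoate. Comonomer moles, n, equal standard moles multiplied by the pyrazole-to-standard ratio of integrals per proton, using an unobstructed pyrazole peak above 6 ppm. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer molar mass. We will report n/(n + v).

Before emulsion testing, each candidate must shrink between 20 and 50 °C and recover on cooling. Candidates lacking VCL will be remade with a long-spacer methacrylate, which should track its feed. Alternatively, we will add comonomer about three minutes after initiation, which only reduces enrichment. Evidence for these remedies is limited to a few pyrazole monomers, so replacements will be reassayed and reimaged.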